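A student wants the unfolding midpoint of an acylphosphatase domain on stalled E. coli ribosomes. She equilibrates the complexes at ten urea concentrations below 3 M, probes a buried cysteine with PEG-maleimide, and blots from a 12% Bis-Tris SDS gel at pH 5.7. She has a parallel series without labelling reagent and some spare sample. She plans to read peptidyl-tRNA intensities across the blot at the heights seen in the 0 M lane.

**1. Why might her plan miss signal?**

Peptidyl-tRNA can run lower after incubation at intermediate urea concentrations, despite SDS. The evidence covers one protein system, so she should inspect her reagent-free series.

**2. How can she test whether a dip means cleavage or unfolding?**

She should digest portions of the incubated samples with RNase A and run them alongside. Level free-chain bands show that the shift depends on tRNA and should be read as neither.

**3. How should she quantify folding?**

She should box the resolved bands separately in every lane and calculate labelled/(labelled + unlabelled).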